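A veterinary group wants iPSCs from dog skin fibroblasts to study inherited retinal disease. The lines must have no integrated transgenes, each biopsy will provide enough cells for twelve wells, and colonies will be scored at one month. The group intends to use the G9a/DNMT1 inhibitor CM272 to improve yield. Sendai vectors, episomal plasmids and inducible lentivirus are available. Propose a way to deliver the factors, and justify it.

Model answer. The choice depends on whether the additive changes the cell in a way that the vector cannot tolerate. Compounds that activate innate antiviral genes threaten vectors that sustain expression by RNA replication. If the compound merely assists the delivered factors, its benefit vanishes with them, so the loss can be complete.

Excluding lentivirus because it integrates leaves Sendai as the obvious efficient option, but Sendai replicates as RNA. In human fibroblasts, CM272 added after Sendai transduction can prevent all colony formation, although it helps episomal reprogramming and roughly triples lentiviral yield with no rise in transgene expression. Its induction of interferon response genes is probably responsible. Dog cells have the same kind of defence, so the same failure should be suspected. It could consume a biopsy and be mistaken for a species that resists reprogramming.

The group should use episomal plasmids and treat after transfection. It should titrate from 200 nM for 48 hours, seeking reduced H3K9me2 with proliferation intact, and include vehicle wells, since the benefit in dogs needs confirming. If plasmids prove inadequate, it should use Sendai without CM272. Any trial of the combination belongs in three spare wells per arm, where declining vector RNA in viable treated cells during the first week would point to antiviral restriction.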